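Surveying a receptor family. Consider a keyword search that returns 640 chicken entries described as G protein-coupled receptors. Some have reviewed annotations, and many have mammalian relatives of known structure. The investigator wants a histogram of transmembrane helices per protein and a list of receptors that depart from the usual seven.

It is tempting to choose the predictor with the best general benchmark score. Benchmarks remove similar sequences, however, whereas families repeat them, so a single blind spot can recur hundreds of times. A respected tool may miscount about half a family. Neither sequence profiles nor a well-known fold prevents this.

For the histogram, prefer curated annotations, remembering that many are themselves predictions. They also reveal nonmembers admitted by the keyword.

For the remaining entries, remove signal and transit peptides, constraining the new N-terminus to be non-cytosolic wherever a signal peptide was cut. Then take the decisive step of scoring several different predictors on well-characterized members of each large subfamily. Combine their residue labels in a weighted vote, giving each predictor its accuracy (0 to 1) and experimental topology about 20. Borrow that topology only from homologs with over 40% identity, over 80% of the query's length and all helices aligned. Use the vote shares to constrain a topology hidden Markov model, and inspect unusual counts individually.

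Experience varies between laboratories, and rankings can reverse even among receptor collections for unknown reasons. Measure performance on your own sequences and pipeline.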